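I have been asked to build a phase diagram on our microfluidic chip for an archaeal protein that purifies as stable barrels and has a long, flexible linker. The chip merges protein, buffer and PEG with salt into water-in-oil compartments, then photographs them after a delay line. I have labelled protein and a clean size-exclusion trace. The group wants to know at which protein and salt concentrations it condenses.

What goes into the protein syringe matters more than any flow setting. Barrels can lock up the flexible regions that free subunits use to condense. If I load them intact, I could map thousands of compartments of aggregate and miss condensation entirely.

First, off the chip, I will titrate urea with light scattering and circular dichroism. I want the lowest concentration that dissociates the barrels and preserves the core, allowing for some helicity lost with disassembly. If the core goes first, or assembly itself drives condensation, I need another approach.

Next, the protein must be in urea before the junction and stay in enough afterwards. If its stream is a fraction f of the aqueous flow, the other streams need (final urea − f × premix urea)/(1 − f). For a 3 M target and a 4 M premix at one quarter of the flow, that is 2.67 M. I must recalculate whenever f changes, or simply put 3 M in every stream once I have confirmed full dissociation there.

I will start at 32 µM protein, 100 mM NaCl and 10% PEG 8000 in 20 mM HEPES, pH 7.6. Those values rest on a single protein, so I will try them in a tube at room temperature, reading turbidity at 350 nm at five minutes and imaging by DIC at fifteen. Images decide, since barrels and clumps also scatter.

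My comparisons will be protein in buffer, in urea, in PEG with salt, and in all together. I will also request an assembly-defective mutant, whose droplets without urea would implicate disassembly rather than denaturation. It would be better for the protein and salt scan too, as urea probably shrinks the condensing region.

Finally, I will test fluidity by fusion or photobleaching, because round bodies can be gels. Even a clean diagram will not establish condensation in cells.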